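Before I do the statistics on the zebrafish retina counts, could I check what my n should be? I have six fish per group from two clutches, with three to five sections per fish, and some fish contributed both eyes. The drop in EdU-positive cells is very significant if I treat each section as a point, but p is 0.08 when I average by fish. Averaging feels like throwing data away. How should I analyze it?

Your n is six fish per group, assuming fish were treated independently. Sections and eyes are subsamples, so counting them separately makes p misleadingly small. Averaging wastes little, because the extra sections make each fish's value more precise.

- Calculate one value per fish, pooling both eyes if they had the same treatment. Use a consistent denominator, such as total nuclei or retinal length.

- Fit a linear model with treatment and clutch as fixed effects, provided both clutches appear in both groups. This can improve precision if the clutches differ. If each group came from its own clutch, you cannot separate clutch from treatment.

- If you prefer to keep every section, use a negative binomial mixed model with the same fixed effects, fish as a random effect and the log denominator as an offset. Expect a similar answer, and choose the model before seeing its p value.

Plot the fish means colored by clutch, and report the effect size with its 95% confidence interval. A p of 0.08 leaves the drop plausible but uncertain. To settle it, plan another experiment with a sample size based on your between-fish variation, since more fish will help much more than more sections.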